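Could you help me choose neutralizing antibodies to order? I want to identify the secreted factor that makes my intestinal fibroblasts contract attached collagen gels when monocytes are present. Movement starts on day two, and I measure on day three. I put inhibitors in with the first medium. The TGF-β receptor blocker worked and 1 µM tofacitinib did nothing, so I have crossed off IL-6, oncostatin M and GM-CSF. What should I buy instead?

Restore those candidates until you have run another plate. Tofacitinib given only at the start can leave contraction intact even when JAK signaling is needed. Your TGF-β blocker cannot validate that schedule, because it works early and fails late.

Prepare triplicates per donor for vehicle, tofacitinib at 0 h, and tofacitinib first given at 24 h. Dose to 1 µM without replacing medium, then compare 72 h areas. If delayed treatment blocks contraction, order antibodies against those cytokines and vary their timing too. The best hour remains uncertain, so bracket it if inhibition is weak.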